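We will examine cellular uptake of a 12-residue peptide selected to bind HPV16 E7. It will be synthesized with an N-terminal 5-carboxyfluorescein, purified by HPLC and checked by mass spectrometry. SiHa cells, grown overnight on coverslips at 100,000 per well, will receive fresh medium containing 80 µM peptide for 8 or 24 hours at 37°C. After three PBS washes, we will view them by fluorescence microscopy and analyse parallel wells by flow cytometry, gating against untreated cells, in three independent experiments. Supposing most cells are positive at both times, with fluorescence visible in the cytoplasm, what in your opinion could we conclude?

The first question is whether the dye could produce this result by itself. Carboxyfluorescein is hydrophilic and multiply charged at neutral pH, so it crosses membranes poorly and binds cells weakly, unlike its diacetate ester. It is attached by a stable amide bond, and HPLC should remove unreacted dye. Residual traces would have to accumulate far more efficiently than the conjugate to dominate the signal, which is unlikely. Surface-bound peptide could contribute to flow cytometry, but would tend to outline cells rather than light up their interiors.

A more relevant limit is what happens during the long incubation. At 80 µM for 8 to 24 hours, ordinary endocytosis can bring in detectable material, and serum or cellular proteases may cut an unprotected peptide into labelled fragments. Neither undoes the observation of uptake, but both restrict its meaning. Puncta would suggest endosomes, whereas diffuse fluorescence in live cells would favour cytosolic access. The percentage positive against untreated cells says little about efficiency.

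The supposed result would therefore support the conclusion that most SiHa cells take up the labelled peptide, or fragments of it, by 8 hours, and still contain label after 24 hours of continuous exposure. Free dye is an unlikely explanation. It would not establish sequence-specific penetration or that intact peptide reaches E7. Those stronger claims would need live confocal imaging with an endosomal marker, comparison with a labelled control peptide, and evidence of peptide integrity and E7 binding in cells.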